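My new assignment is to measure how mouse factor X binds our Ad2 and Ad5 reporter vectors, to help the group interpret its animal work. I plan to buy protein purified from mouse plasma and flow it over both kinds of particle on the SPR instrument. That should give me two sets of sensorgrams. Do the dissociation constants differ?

The natural first move is to run one tube over both and compare fits. But plasma-derived factor X can upset SPR on particular adenovirus types. That warning concerns one supplier's product on species C, so my mouse preparation needs its own test. I'll try the Xa inhibitor GGACK (125 µM, 30 minutes, on ice) beside a mock treatment, dialyze separately, requantify, and repeat injections on fresh surfaces of each vector. Steady, matching curves clear my stock. If only treated protein behaves, both vectors get it. With any other outcome, I'll leave the difference unclaimed.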